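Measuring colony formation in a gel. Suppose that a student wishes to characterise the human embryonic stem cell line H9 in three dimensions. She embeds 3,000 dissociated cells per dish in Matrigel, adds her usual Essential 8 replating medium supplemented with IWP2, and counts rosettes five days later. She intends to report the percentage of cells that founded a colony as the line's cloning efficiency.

That percentage would probably understate the line's ability. Ordinary replating medium relies on Y-27632, which does not sufficiently protect sparse, embedded cells in albumin-free Essential 8. She should repeat the seeding with 1% (w/v) serum albumin plus 10 µM Y-27632, retaining 2 µM IWP2 and withdrawing the albumin after one day. Survival then approximates that given by 10% CloneR. The effect rests on limited evidence and is not seen consistently across laboratories. She should therefore verify it with triplicate dishes of either supplement alone, the two combined, and CloneR.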